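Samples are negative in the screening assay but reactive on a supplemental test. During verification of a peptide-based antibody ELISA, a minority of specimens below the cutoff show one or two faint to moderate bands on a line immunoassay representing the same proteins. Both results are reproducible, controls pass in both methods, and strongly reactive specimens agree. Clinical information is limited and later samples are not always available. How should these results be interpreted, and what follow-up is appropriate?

Treat these specimens as discordant, with antibody status unresolved. The likeliest explanation is a difference in detection of weak antibodies, but faint bands can also be reproducibly nonspecific. Agreement on strong positives does not establish sensitivity near the cutoff.

1. Apply the line assay's own criteria, since one or two bands may be negative or indeterminate.
2. Compare ELISA values with those of known negatives. Clustering just below the cutoff suggests a threshold problem, while a recurring band suggests a poorly represented antigen or a nonspecific line.
3. If the peptides share a well, weak responses can be lost, probably because copies of each are too sparse for antibodies to bind with both arms. Not all mixtures suffer this, so test the peptides individually beside the mixture, each with its own cutoff. Recovered signal suggests dilution in the mixed coating, which calls for rebalancing or separate wells. If only the whole protein reacts, the peptides may lack the epitope.
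4. Run about 50 to 100 presumed negatives on the line assay. Similar bands at a similar frequency favor nonspecific reactivity.
5. Test the discordant specimens and some concordant ones, blinded, by an independent method or at a reference laboratory.

Where possible, resample in two to four weeks if recent infection is plausible, or use direct detection where applicable. Otherwise, report unresolved cases as indeterminate.

Keep them in the verification analysis and report positive and negative percent agreement. If confirmed misses exceed your acceptance criteria, modify and revalidate the ELISA or choose another screen.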